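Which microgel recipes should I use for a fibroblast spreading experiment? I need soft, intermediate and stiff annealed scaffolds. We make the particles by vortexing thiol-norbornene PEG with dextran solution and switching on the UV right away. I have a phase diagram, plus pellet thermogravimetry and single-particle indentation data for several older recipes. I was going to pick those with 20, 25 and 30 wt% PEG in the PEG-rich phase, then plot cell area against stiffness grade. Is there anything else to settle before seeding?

Choose the recipes again, starting from the PEG concentration in the whole tube. Your three values describe equilibrium, whereas vortexing seems to partly homogenize the phases and prompt curing traps that state. Pellet polymer content follows overall PEG roughly linearly, so your grades could overlap or be out of order, and you might wrongly conclude that the cells ignore stiffness.

1. Spread overall PEG, P, at least twofold, for example 2.3, 3.7 and 5.2 wt%. Polymer content changes less than proportionally.

2. Add enough dextran to place each recipe well within the two-phase region, with the dextran-rich phase in excess. One shared tie-line is fine.

3. Compute the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (ρt/ρb). Pt and Pb are the PEG concentrations in the PEG-rich and dextran-rich phases, whose densities are about 1.0 and 1.1 g/mL. Stiffness tends to increase with P and decrease with VR, so also vary dextran at one P to distinguish them.

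4. Cure after the same brief interval every time. Waiting over half an hour can raise polymer content, and an hour may leave hardly any pellet.

5. Wash, swell and pack the pellets identically. Divide the thermogravimetric loss at about 350–425 °C by wet mass, fit against P with an intercept, and interpolate. These values include water between particles, so they understate the content within them.

6. Compare two recipes with equal P on different tie-lines. Their polymer contents should be close. If they follow the endpoints, your process may be nearer equilibrium.

7. Regress modulus on P and VR, and test predictions on recipes left out of the fit. Indentation scatters widely, so confirm your grades by scaffold rheology before seeding.

Support for this is limited to one polymer pair at roughly 2–5% PEG and 22–39% dextran, and the homogenization is inferred. Recalibrate for anything else.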